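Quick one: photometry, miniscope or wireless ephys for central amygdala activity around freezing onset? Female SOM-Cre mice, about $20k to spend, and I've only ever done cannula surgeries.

Photometry. The surgery is close to a cannula implant, SOM-Cre gives you cell specificity, and a basic system can fit within $20k.

Inject about 200 to 300 nL of Cre-dependent GCaMP8m AAV near AP -1.2, ML 2.8, DV -4.6 mm from bregma, and place a 200 or 400 µm fiber about 0.1 to 0.2 mm above it. Check targeting in three or four mice first, since neighboring regions also contain SOM cells. Allow three to four weeks for expression, and implant about twelve to cover misses.

Record with 470 nm excitation at roughly 20 to 40 µW and a 405 nm reference, habituate to the cord, and synchronize video by TTL. Include a few GFP controls, because movement artifacts change exactly at freezing onset. Analyze bouts between tones separately so that tone responses don't masquerade as freezing signals.

You will get a population average, which can hide opposing responses. A miniscope is better if that heterogeneity is the question, but a lens this deep is a hard first implant. Choose ephys only if you need millisecond timing and have help with optotagging.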